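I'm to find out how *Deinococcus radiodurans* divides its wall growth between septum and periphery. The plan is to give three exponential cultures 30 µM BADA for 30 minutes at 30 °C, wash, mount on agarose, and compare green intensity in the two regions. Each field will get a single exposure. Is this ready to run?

Light damage is the obvious worry, but one exposure after labeling can't change where the wall has already grown.

What bothers me more is that brightness is standing in for activity. A region lights up only if the probe gets incorporated there, so a busy site can look idle. Here I'd be trusting BADA to label both regions alike, and in this species it doesn't. For unknown reasons, this pulse marks the outer wall and leaves growing septa essentially dark. I'd credit nearly all the growth to the periphery.

So I need a membrane stain to find the septa and a chase to measure growth. I'll add 15 µM Nile Red for the last 15 minutes, wash, and image one aliquot immediately and another after one doubling, about 130 minutes in rich medium. Using 40–50 newly separated pairs per time, I'll first measure one cell's green wall and red-only septum, then the green and red-only stretches around a daughter pair, excluding its new septum. Provided the label stays put, whichever stretch lengthens has grown.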